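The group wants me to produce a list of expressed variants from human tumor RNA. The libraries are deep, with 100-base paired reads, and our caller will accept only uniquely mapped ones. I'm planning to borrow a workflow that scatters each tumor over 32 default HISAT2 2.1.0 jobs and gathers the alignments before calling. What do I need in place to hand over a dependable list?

The caller's input depends on that scatter step. Scattering admits some reads that a single run would mark as multimapped, giving 1–2% more unique reads and up to around a tenth fewer secondary alignments. Under 1% of unique reads also move. I can't assume the added evidence is better, and the nearly constant alignment rate won't warn me. Whether variant calls change is less clear, so the calls are what I must test.

I'll take a typical tumor and run it scattered once and unscattered twice, with the same version, index, options and threads per process. The duplicate gives me background variation. Then I'll compare unique reads, secondary alignments, positions and variant lists. A disagreement won't tell me why it arose or which list is right.

If the differences are negligible, I'll keep the workflow. Otherwise I'll retest with `--no-temp-splicesite` and a common set of trusted junctions, which is only a plausible fix, and check spliced reads against the unscattered default. If calls still differ meaningfully or needed junctions vanish, each tumor gets one default run.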